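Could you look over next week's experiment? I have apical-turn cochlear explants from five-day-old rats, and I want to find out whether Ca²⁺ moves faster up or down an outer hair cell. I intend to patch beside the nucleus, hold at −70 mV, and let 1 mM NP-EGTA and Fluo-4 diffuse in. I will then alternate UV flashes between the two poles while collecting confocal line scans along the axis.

You could end up reporting a preferred direction that your electrode created, along with speeds up to threefold too low. The likely, though unproven, cause is the pipette's steady supply of unphotolyzed cage, which binds Ca²⁺.

Give up concentration control and flash intact cells. Load NP-EGTA AM and Fluo-4 AM, each at 20 µM, in DMEM with 250 µM sulfinpyrazone for 40 minutes at 37°C. After three L-15 rinses, image immediately at room temperature. Fit distance against half-rise time for each direction, comparing similarly sized responses from one loading batch.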